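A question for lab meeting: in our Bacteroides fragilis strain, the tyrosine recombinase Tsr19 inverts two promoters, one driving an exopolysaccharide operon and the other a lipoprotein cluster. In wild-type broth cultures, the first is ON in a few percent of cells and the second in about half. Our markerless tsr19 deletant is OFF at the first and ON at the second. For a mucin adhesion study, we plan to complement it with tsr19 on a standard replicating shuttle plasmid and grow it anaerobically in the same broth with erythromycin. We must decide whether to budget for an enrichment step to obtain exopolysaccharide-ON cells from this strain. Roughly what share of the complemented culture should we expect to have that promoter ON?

Let's begin with the two wild-type numbers. One enzyme serves both promoters, yet one sits near half and the other at a few percent. Half is what frequent flipping without a preferred direction would give. A few percent could mean that inversion strongly favors OFF, or that this switch flips so slowly that ancestry and growth differences set its share.

Now consider how much recombinase you are putting back. A replicating shuttle plasmid usually carries several copies per cell, so expression will probably exceed the native level. With very little enzyme, your deletant would stay almost entirely OFF. With more, flipping would begin to outrun selection. With plenty, the share would level off wherever the forward and reverse rates balance. Restoring the gene therefore need not restore the wild-type percentage.

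Where would that plateau lie? A tyrosine recombinase acting on inverted repeats generally regenerates usable sites and spends no energy pushing one way, so I would expect something near half. An accessory protein or unequal sites could impose a bias, and that is the main risk to this forecast. However, nothing you describe requires one, since slow switching and a modest cost of making polysaccharide would explain the rarity.

Could the OFF starting state linger? Growing a transconjugant colony and then a broth culture takes dozens of generations, which should be ample with extra enzyme. Erythromycin should limit plasmid loss, and it has no obvious reason to favor either orientation. The burden of polysaccharide production may lower the share somewhat, but rapid flipping would keep replenishing ON cells. It would also quickly erode any enrichment.

I would expect roughly forty percent ON, and I would not budget for enrichment. I am moderately confident of tens of percent, and less sure of the exact figure. Before the adhesion work, measure orientation by quantitative PCR on uncentrifuged culture, because cells coated in polysaccharide may pellet poorly.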